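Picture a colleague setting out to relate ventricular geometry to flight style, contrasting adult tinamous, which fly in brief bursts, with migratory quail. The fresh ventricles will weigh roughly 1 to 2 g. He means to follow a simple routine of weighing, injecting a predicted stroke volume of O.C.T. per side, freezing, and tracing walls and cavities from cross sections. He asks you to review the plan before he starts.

A hasty result could mistake preparation damage for a flight adaptation. At that volume he should expect ruptured right walls in the frozen tinamou hearts, and the quail may suffer likewise.

He should inject half as much, (0.175 × M^1.05)/2 mL per ventricle with M in grams, so a 1.8 g heart takes about 0.16 mL. This keeps tinamou chambers distinct and their walls measurable. Have him try spares, particularly quail, viewing the right wall before freezing and after cutting and trying less if it breaks. He should then use one successful fraction throughout.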